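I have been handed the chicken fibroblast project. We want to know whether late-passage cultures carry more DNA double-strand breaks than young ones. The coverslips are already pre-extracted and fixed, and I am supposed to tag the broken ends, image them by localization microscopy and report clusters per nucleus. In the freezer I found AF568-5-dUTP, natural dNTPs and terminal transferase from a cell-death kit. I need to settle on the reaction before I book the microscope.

Above all, I must keep the dye nucleotide in excess, at 50 µM against 10 µM total natural dNTPs, and give the enzyme about 12 hours at 37 °C in a dark, humid box. It seems to add natural nucleotides much faster than bulky fluorescent ones, so a one-hour, dNTP-rich apoptosis recipe could leave some tails without any dye. I would never see those ends. These amounts rest on limited evidence, so I will vary time and dNTPs on identically damaged coverslips, looking for a plateau in background-subtracted counts with little signal when enzyme is omitted.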